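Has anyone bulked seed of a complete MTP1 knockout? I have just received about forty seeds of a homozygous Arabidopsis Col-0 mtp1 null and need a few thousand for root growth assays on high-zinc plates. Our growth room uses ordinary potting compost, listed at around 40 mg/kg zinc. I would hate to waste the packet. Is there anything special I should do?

Most people would simply sow in the usual compost and let the plants self, and that is right here.

Losing MTP1 does wreck seed production in hexaploid wheat when every copy is gone. Wheat depends on its stem nodes to hold back surplus zinc, and without that buffer even plain compost can sterilise the anthers and carpels. Those seedlings need their roots washed and a move to sand and perlite with about 0.005 µM zinc in the feed.

Your plant is Arabidopsis, whose mtp1 mutants are sensitive to excess zinc but grow and set seed on an ordinary supply. Severe restriction would add work and risk deficiency.

Keep half your packet in reserve. Stratify the rest at 4 °C for two to four days, then grow them under long days at about 22 °C without zinc supplements. Raise Col-0 alongside so that your plate assays use matched seed lots. Confirm the genotype, sleeve each plant after bolting, and harvest when the siliques are dry. A handful of healthy plants should give you all you need.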